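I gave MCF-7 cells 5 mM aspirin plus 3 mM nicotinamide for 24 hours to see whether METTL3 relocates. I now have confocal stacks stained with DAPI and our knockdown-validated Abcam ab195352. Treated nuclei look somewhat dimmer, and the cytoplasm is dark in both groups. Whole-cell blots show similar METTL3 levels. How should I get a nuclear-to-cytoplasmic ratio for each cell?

Most people would first raise the gain or refine the masks, but neither recovers unstained protein. In fixed cells, ab195352 barely detects cytoplasmic METTL3, even though it passes knockdown tests and blots both pools.

Repeat the staining with Proteintech 15073-1-AP, titrated against METTL3-depleted cells. Support for this switch is limited to one laboratory, so check that any cytoplasmic rise also appears in fractionation blots and, ideally, anti-tag staining of tagged METTL3. Then divide each cell's nuclear mean by its cytoplasmic mean, subtracting each compartment's background first, and report both intensities too.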